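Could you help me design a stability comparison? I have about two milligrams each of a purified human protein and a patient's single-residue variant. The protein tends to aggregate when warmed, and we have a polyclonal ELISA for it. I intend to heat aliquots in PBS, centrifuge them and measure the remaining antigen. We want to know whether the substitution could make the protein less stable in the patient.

Add a crowded medium to your design. The densely packed macromolecules in the body encourage proteins to associate and can change how they misfold. A variant that suffers under those conditions may look entirely normal in PBS.

1. Bring each protein to 1 mg/ml. Mix one volume with three volumes of either buffer or 40% (w/v) Ficoll 70 in that buffer, giving 0% or 30% Ficoll.
2. Heat all four combinations together for two hours in triplicate, holding matched aliquots at 4°C. Scout 37–70°C, then use 2°C steps near each transition.
3. Chill, dilute to a common low Ficoll concentration, spin at 10,000 × g for 20 minutes, and assay the supernatants against matched standards.
4. Divide each reading by its cold control and fit T50, the temperature at which half remains.
5. Calculate ΔT50, variant minus wild type, in each medium. Report both and ΔT50(Ficoll) − ΔT50(buffer), with confidence intervals.

A clearly negative difference means Ficoll selectively disadvantages the variant. Too little is known to predict the size of any shift. Before crediting crowding itself, titrate Ficoll and compare dextran and sucrose.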